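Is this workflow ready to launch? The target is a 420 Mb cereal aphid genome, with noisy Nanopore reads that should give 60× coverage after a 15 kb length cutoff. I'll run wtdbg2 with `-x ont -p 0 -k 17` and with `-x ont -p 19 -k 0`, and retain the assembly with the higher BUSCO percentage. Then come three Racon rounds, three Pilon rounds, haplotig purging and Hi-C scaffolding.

Many people would query such a severe length cutoff, but with 60× remaining you can afford it.

I would look instead at the point where two different methods compete and only one survives. That treats the runner-up as an inferior copy. If the methods stumble over different parts of a problem, the runner-up holds some of the solution, and no overall percentage will reveal it.

Your first command uses ordinary k-mers and your second uses homopolymer-compressed ones, which probably expose different overlaps between reads. The retained assembly could therefore lack genes and connections present in the other. Hi-C can order the contigs that you give it, but cannot supply the discarded sequence.

These two runs can differ in gene content and in where they break, so merging can yield a draft more complete and more contiguous than either. This rests on a single aphid genome, so replace your selection step with a test.

Compare the identifiers of complete genes from identical BUSCO runs, and align the assemblies to see whether contigs of one cross breaks in the other. If the weaker adds neither, proceed as written. If it adds either, run quickmerge with the more complete assembly as query, `-ml 10000`, and an anchor cutoff `-l` near the other's N50. Not every gene will transfer.

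Assess the merge and both inputs at the same polishing stage, because consensus errors lower BUSCO scores. If completeness and contiguity both improve, without appreciable extra duplication or a size far from 420 Mb, feed the merge into your first Racon round.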